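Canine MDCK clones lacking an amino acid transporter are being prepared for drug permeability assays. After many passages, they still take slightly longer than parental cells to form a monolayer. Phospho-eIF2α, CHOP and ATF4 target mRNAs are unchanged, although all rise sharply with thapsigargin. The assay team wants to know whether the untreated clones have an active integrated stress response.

Adaptation can push chronic signals below these assays' detection limits, which thapsigargin's large response never probes. Measure ATF4 translation instead. Red fluorescence behind ATF4's upstream open reading frames scales as promoter activity × general translation × ATF4-specific efficiency. GFP from a second, identical promoter tracks the first two factors, so red/GFP estimates the third. Using flow cytometry, divide each clone's median ratio by the same-day parental vehicle median. Values repeatedly above 1, reversed by both the inhibitor ISRIB and transporter re-expression, indicate activation, provided declining GFP alone is not responsible.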